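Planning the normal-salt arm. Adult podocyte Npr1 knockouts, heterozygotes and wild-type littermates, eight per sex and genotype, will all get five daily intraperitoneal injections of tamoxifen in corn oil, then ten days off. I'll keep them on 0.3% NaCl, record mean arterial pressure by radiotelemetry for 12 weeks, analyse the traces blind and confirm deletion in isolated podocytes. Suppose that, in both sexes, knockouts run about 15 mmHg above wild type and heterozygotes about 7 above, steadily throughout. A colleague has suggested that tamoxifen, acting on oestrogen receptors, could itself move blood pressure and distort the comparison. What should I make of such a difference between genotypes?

The pressure difference begins with the deletion. Tamoxifen leaves the peritoneal oil, is converted to active metabolites and activates Cre in podocytes. Some also reaches oestrogen receptors in vessels, kidney and brain, so it could move blood pressure. However, every group receives the same course, and a shared shift drops out of the comparison. To produce this result, it would have to act about 15 mmHg more strongly in knockouts, and half that in heterozygotes, in both sexes.

Some drug may linger in oil or fat beyond the ten days off, but exposure will fall greatly over the following weeks. A drug-driven gap should therefore fade, whereas this one holds for twelve weeks. A lasting interaction with genotype is conceivable, but nothing here suggests one.

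At the next step, some podocytes will escape recombination and keep their receptor. That would tend to shrink the difference, and the isolated podocytes will show its extent. Cre itself is also an unlikely explanation, since heterozygotes and knockouts both carry it yet differ by about 8 mmHg. Telemetry then records arterial pressure directly, with no evident route for losing signal according to genotype.

The difference is best read as a real, gene-dose-dependent effect of losing podocyte Npr1. On normal salt, in both sexes, losing one copy raises mean pressure by about 7 mmHg and losing both raises it by about 15. The matched tamoxifen treatment already addresses the colleague's concern, and the arm can proceed as planned.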